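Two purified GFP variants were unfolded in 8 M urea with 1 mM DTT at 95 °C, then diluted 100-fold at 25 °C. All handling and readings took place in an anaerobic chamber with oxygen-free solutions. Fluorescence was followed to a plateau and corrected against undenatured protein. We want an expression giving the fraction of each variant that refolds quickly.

A population folding at rate k stays dark with probability exp(−kt), so it contributes A[1 − exp(−kt)]. Two parallel routes therefore give

F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)].

In aerated buffer, immature protein can refold and then oxidize its chromophore, adding a third term that must be excluded from the folding fractions. Here there is no oxygen, so only previously matured molecules can light up. Use the ordinary fit and check its residuals as usual. At long times F approaches A1 + A2, making the fast fraction A1/(A1 + A2).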